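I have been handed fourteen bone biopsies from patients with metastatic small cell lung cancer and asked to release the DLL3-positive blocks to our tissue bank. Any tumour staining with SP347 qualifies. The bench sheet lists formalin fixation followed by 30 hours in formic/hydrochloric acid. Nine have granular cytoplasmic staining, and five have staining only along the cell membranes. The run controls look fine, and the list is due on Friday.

My instinct is that anything surviving acid must be real. But this much strong acid can also make negative cells stain at the membrane, whereas genuine expression is typically granular and cytoplasmic. The evidence is only from cell lines, yet it is enough to withhold a call. I will release the nine and mark the five "indeterminate, possible decalcification artefact". I cannot call them negative, because true signal may have been erased. Our run controls never met acid, and restaining cannot undo it, so I will request undecalcified tumour from those five patients.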